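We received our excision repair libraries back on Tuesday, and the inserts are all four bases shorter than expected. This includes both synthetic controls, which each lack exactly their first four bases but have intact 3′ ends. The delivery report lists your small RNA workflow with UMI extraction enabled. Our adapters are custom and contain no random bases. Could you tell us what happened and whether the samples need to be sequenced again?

The UMI extraction step almost certainly removed the first four bases of each insert, and you should not need to sequence again. Some small RNA workflows expect four random bases at the start of the read. Your adapters have none, so real insert bases would have been taken instead. Both synthetic controls losing exactly those bases fits this well and argues against degradation.

The quickest confirmation is to look at a few control reads in the delivered FASTQ. UMI tools usually append the extracted bases to the read name, so you should find the control's missing four bases there.

There are three ways to recover the data, in order of preference:

- Ask us to redeliver untrimmed FASTQs with UMI extraction and fixed clipping disabled, regenerating them from the run folder if necessary. Please send the run or project ID promptly, since raw run files are generally kept for a limited time, and include your 3′ adapter sequence if you would like trimmed files too.
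- If the bases are in the read names, they can be added back to the start of each read. Their quality scores may need placeholders, and reads discarded by a length filter would still be missing.
- If neither source is available, extend each alignment four bases at its 5′ end, taking strand into account. This restores the coordinates, although the added sequence comes from the reference.

After reprocessing, both controls should be full length and the insert distribution should move up by four bases. If the controls are still short in untrimmed reads, the next things to check are masked or dark cycles and the sequencing primer position. Only if those bases were never read would a rerun be worth considering, using the existing libraries.

Please repeat any alignment and deduplication, because the current 5′ positions are shifted and the supposed UMIs do not identify individual molecules. For future submissions, specify "custom adapters, no UMI, untrimmed FASTQ".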